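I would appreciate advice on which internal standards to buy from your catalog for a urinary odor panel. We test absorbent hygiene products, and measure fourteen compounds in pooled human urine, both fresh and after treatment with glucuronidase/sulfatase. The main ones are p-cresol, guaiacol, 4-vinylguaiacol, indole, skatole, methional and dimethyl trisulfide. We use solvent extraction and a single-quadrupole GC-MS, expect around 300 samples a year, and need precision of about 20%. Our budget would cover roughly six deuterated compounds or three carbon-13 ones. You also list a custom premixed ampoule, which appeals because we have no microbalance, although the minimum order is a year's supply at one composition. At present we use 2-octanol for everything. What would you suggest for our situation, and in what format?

I would buy six deuterated standards as separate, ready-made solutions. Deuterium is adequate for 20% precision, and covering six compounds will help more than having three carbon-13 standards. Subject to availability, I would choose these:

1. Use p-cresol-d7 for p-cresol and any similar alkylphenols.
2. Use guaiacol-d3 for guaiacol and other stable methoxyphenols.
3. Give 4-vinylguaiacol its own d3 standard, because it readily oxidizes and polymerizes.
4. Use ring-deuterated indole for both indole and skatole, which extract similarly.
5. Get methional-d3, because 2-octanol tracks this polar, reactive aldehyde poorly.
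6. Get dimethyl trisulfide-d6 to follow evaporation and reaction losses.

Skip the premix this year. Hydrolysis can raise p-cresol, guaiacol and indole a hundredfold or more, so one composition is unlikely to suit both fresh and treated urine, and the least stable ingredient would set the shelf life of the whole supply. It becomes attractive later for the stable compounds, once you know your levels.

Solutions need only syringes and volumetric flasks. If something comes only neat, rinse the entire contents into a flask and check it against an unlabeled standard. Its exact concentration is not critical, provided samples and calibrators get the same spike.

Make two working mixes, one for fresh and one for treated urine, with each standard within about threefold of the expected level. Overnight treatment with snail (Helix pomatia) enzyme can raise even methional and dimethyl trisulfide tenfold or more, although neither has an obvious conjugation site. Pilot a few pools and set the treated spikes and calibration ranges from what you measure.

Store stocks in small amber vials at minus 20 °C or colder, and add methional, vinylguaiacol and the trisulfide to the mixes on the day. Spike before extraction. For treated urine, compare spiking before and after incubation, since these reactive standards may degrade, then keep the timing fixed. Run a spiked blank to check for unlabeled material and overlapping ions.

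Keep 2-octanol for the remaining neutral compounds, and check spike recoveries in several pools. Any compound that misses 20% is your next purchase.

Before setting the treated levels, compare your enzyme with a purified one if it is a crude snail extract. Side reactions may contribute to the extra methional and trisulfide, which no internal standard will correct, so report those increases as released or formed by treatment.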